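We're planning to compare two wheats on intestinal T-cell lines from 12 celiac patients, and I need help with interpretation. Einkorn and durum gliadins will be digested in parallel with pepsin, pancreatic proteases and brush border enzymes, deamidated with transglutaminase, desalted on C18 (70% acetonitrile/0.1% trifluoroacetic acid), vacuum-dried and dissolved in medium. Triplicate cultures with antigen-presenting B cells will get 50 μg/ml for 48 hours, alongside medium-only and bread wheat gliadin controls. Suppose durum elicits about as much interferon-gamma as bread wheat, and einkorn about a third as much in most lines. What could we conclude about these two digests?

The C18 step catches the eye because acetonitrile and trifluoroacetic acid can both suppress T cells. Vacuum drying removes the solvent and free acid, however, and the trifluoroacetate remaining as a counterion would be roughly tens of micromolar at your dose, which is too little to explain a threefold difference. All the digests also share this treatment, so a strong durum response would show that the preparation is compatible with T-cell activation.

You could conclude that, at 50 μg/ml, the digested and deamidated einkorn gliadin is less stimulatory than durum for most of these patients' lines, while durum is comparable to bread wheat. Subtract the medium-only background and compare the digests within each patient, treating the 12 patients as your replicates.

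The likely explanation is that einkorn contains fewer of the relevant epitopes, or that fewer survive digestion, although this comparison does not separate the two. A response one third as large, if above background, still means that einkorn activates celiac T cells, so it would remain unsuitable for a gluten-free diet.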